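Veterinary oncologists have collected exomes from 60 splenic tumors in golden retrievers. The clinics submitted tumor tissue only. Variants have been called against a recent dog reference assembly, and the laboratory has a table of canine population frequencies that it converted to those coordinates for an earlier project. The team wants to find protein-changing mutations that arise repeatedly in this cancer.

Start with inheritance. Under random mating, an allele of frequency p is carried by a fraction 1 − (1 − p)² of dogs. At p = 0.5, it should appear in about three quarters of tumors without any new mutation.

Next consider the table. An allele enters it only if the relevant breeds were sampled, the site was covered, and the call survived quality control and coordinate conversion. Failure at any stage leaves a blank, however large p is. Reading that blank as zero turns an ordinary polymorphism into an apparent leading cancer mutation.

It follows that the team needs current resources with different gaps. Normalize the variants, annotate them with the latest canine exome, genome and breed panels available, and keep blanks distinct from zeros. Discard variants above 5% in any relevant source, then check recurrent survivors against further healthy retrievers.

In human exomes, a release change can shift removals by tens of percent, but that size may not transfer to dogs. Measure it on identical calls as 100 × (new removed − old removed) / old removed. Survivors remain candidates until tested in the same dog's normal tissue.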